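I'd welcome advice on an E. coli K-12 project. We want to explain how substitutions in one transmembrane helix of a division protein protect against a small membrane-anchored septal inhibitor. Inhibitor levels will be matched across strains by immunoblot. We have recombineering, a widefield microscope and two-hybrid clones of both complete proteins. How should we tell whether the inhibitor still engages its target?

Many would suspect that resistant cells just make less inhibitor, but your matched levels cover that.

The harder problem is demonstrating that an interaction has survived. An artificial pairing of complete proteins can report business as usual when their association in the cell has collapsed. There is no established explanation for this.

Your clones invite such a test. For one Bacillus inhibitor, target helix substitutions can leave its colour unchanged despite abolishing recruitment. I can't say that your pair will do so, but it would push you wrongly towards hyperactivation or tolerance.

Start with the microscope. Recombineer each substitution into the native gene, and measure the fraction of rings, labelled independently, that carry an intact fluorescent inhibitor. Next, look for a stable inhibitor segment sufficient for localization. If you find one, use it in the two-hybrid against wild-type and resistant targets, with the complete inhibitor for comparison. Empty rings and weaker segment binding would point to failed recruitment, even with normal full-length colour.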